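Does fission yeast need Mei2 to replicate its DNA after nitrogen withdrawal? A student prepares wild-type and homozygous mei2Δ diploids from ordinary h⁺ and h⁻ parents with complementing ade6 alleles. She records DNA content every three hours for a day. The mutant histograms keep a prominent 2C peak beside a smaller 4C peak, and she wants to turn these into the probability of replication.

Let f be the fraction expressing both mating types, and r their probability of replicating. Cells expressing one type should remain 2C, while mated cells and clumps add a contribution m. Then, approximately,

observed 4C fraction = f × r + m.

Selection through ade6 controls neither f nor m, so a small peak cannot establish a small r. We need f near one and m near zero. Therefore, prevent switching with H1Δ17 in both mat1-P and mat1-M parents, link each allele to a different antibiotic marker, and select for both. With clumps excluded, the 4C fraction approximates r.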